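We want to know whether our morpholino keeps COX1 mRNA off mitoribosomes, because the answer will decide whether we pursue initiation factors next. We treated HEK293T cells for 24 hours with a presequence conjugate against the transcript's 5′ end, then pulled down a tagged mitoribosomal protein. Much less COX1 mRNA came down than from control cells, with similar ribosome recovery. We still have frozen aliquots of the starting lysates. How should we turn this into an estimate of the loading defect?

Reporting the pulldown decrease directly could greatly exaggerate the loading defect, because there may be far less COX1 mRNA available to load. Although it cannot cut RNA, a blocking morpholino can deplete this transcript rapidly in human cells. Stable RNA in isolated mitochondria offers no reassurance about your samples.

1. Extract RNA from the saved lysates. Calculate the COX1 input fold change as 2^(−ΔΔCt), using a nuclear reference and, separately, several untargeted mitochondrial transcripts. A selective decrease shows up both ways. Check mitochondrial DNA copy number as well.
2. Make the essential correction: relative loading equals the fold change in bound COX1 mRNA, adjusted for ribosome recovery, divided by its fold change in input. If both fell equally, the ratio is one and the pulldown gives no evidence of reduced loading per remaining transcript. A ratio well below one supports a defect.
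3. Repeat after just a few hours, when depletion has had less time to develop. Follow input RNA to 72 hours, but assess specificity within 48, before other transcripts begin to slip.
4. Verify silencing by labeling new mitochondrial proteins under emetine at about three hours. If necessary, titrate from 2 µM conjugate with an endosomal delivery reagent.
5. Process cells given a morpholino against a site about 200 nucleotides in. Confirm that it leaves synthesis and abundance intact, which separates binding from blocking.
6. Measure synthesis and RNA with thiamphenicol, both alone and with your blocker. Depletion with the drug but not the internal control points toward impaired translation as the cause. However, ribosome inhibitors lower, raise or fail to change COX1 mRNA in different labs, for reasons still unknown, so an unresponsive transcript would not invalidate your morpholino result.

Evidence for depletion is limited to one cell line, and transcripts respond differently, so measure input for every target. Pursue initiation factors if the early, corrected ratio remains reproducibly low.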